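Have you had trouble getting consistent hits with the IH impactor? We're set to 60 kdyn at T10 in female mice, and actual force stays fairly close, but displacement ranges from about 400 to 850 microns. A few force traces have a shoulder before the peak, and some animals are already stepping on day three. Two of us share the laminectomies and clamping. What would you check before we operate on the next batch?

That pattern most likely means the tip is catching bone or the spine is moving in the clamps. I'd check these in order:

1. Check clearance. A shoulder with low displacement suggests bone contact, so widen the laminectomy and lower the tip to confirm room all round.

2. Check clamping. High displacement suggests slippage. Grip T9 and T11 firmly, keep the cord level, and nudge the bone to test for movement.

3. Sort traces and day three scores by surgeon, then practise together on cadavers.

4. If both of you still get shoulders, check for a loose tip and have the calibration checked.

Set exclusions beforehand, such as any bone hit, displacement outside roughly 400 to 650 microns, or day one BMS above 3. Cleanly hit mice shouldn't usually step by day three.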